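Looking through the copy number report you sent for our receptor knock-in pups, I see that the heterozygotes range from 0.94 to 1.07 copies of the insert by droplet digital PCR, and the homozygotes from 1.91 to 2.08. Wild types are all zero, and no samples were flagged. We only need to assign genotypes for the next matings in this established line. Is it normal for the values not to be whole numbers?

Yes, that's entirely normal. Droplet digital PCR estimates copy number from the proportions of positive droplets for the insert and a reference gene, so sampling noise leaves values a few percent either side of the true integer. Your groups are tight and well separated, so just round them:

- Pups at zero are wild type.
- Pups at 0.94 to 1.07 are heterozygous.
- Pups at 1.91 to 2.08 are homozygous.

Nothing needs repeating, and you can set up the matings. In future batches, rerun any sample that falls between groups, such as 1.5, before assigning it.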